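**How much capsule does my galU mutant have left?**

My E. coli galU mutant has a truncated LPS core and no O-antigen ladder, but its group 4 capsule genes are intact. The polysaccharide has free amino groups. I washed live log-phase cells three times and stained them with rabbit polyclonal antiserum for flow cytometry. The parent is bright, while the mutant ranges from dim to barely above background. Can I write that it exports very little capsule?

**Best answer**

Not yet, because your washes may be removing loose capsule. The parent stays bright through its LPS-linked antigen. Pellet once, resuspend unwashed cells in PBS containing 0.5% formalin, and rock overnight at room temperature. Then wash and stain. Avoiding aldehydes to protect those amino groups is tempting, but polyclonal binding can persist, and they probably let formaldehyde tether the capsule. Fixing after staining won't help. This rests on a single polymer, so test split cultures live and fixed, looking for brighter, more consistent staining with polymer-negative and preimmune controls still blank.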